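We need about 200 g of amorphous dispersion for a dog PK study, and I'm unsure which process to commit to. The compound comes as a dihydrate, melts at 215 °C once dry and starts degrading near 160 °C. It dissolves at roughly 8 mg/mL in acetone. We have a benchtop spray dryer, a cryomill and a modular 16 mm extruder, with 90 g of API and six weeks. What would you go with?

I would spray dry it. That keeps the drug well below its degradation temperature, costs little API to develop, and is practical at your solubility. At 20% loading, 60 g of API on an anhydrous basis gives 300 g of solids, or 210 g at 70% recovery. At 6 mg/mL, that means 10 L of acetone and two or three days of spraying. Check that this loading suits the dog dose, and correct your weighings for hydrate water.

Spend the first two weeks and about 5 g screening HPMCAS and copovidone at 15 to 25% loading, using cast films and then small spray runs. Choose on XRD, DSC, biorelevant dissolution and a week at 40 °C/75% RH. Try acetone with 5 to 10% water too, and hold each feed overnight, since a less soluble form could crystallize out.

In week three, use another 5 g to confirm yield. Run under nitrogen with an inert loop, starting at 10 to 15 mL/min and an inlet of 75 to 90 °C, adjusted for an outlet of 45 to 50 °C. Make the main batch in week four as sublots, checking each before pooling. Vacuum dry near 40 °C until acetone is below 5,000 ppm, then store with desiccant. That leaves two weeks for testing and some API in reserve. Check that the powder stays amorphous in the dosing vehicle for the whole dosing period.

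If solvent volume or yield disappoints, try dichloromethane/methanol, provided your equipment allows it. Cryomilling with polymer is my next fallback, though it means many small batches and a greater risk of residual crystal seeds.

I would extrude only if small trials show the drug dissolving in plasticized polymer by about 140 °C. Dehydration could help if it leaves the drug amorphous, which you can check by XRD. You would then feed the dihydrate into premelted, cooled polymer just before a kneading block, so it mixes in before it can recrystallize. But that is unproven for your compound, and developing it on a 16 mm machine could use up your API.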